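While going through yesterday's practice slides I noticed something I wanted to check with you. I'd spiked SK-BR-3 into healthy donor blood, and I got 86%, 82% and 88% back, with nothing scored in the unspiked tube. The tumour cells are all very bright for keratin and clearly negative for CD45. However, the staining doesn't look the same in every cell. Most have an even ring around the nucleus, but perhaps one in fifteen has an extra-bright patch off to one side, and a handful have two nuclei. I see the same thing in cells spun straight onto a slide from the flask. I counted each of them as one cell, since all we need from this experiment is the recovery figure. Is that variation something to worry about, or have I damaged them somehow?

No, that's normal variation for SK-BR-3, and nothing you describe suggests damage. Seeing the same thing in cells straight from the flask shows that the spiking and recovery aren't causing it.

The bright patch is most likely keratin filaments bunched beside the nucleus, which can look more pronounced when a rounded cell is flattened onto a slide. Occasional binucleate cells are also common in cancer lines, usually because a cell hasn't completed division.

You were right to count each as one cell. Keep the rule that two nuclei within one continuous keratin outline count as one, and apply it to the input count too. Your recovery averages 85%, with close replicates and a clean unspiked control, so record it and carry on.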